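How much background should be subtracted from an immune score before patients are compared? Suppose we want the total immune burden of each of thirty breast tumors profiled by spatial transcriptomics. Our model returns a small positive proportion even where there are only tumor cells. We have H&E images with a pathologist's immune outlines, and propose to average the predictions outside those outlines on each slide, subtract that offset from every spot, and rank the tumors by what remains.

The offset would come from spots that nobody has actually declared free of infiltration. In breast cancer, outlines can omit whole infiltrates, and even a slide with no outlines can contain them.

Consider how the labels arise. A pathologist draws around selected regions, often not exhaustively, and everything else is unmarked by default. Let a fraction m of unmarked spots be infiltrated, with mean prediction a, while the rest have the true background mean b. The proposed offset is

(1 − m)b + ma = b + m(a − b).

A working model has a greater than b, so omissions inflate the offset and lower that tumor's burden. Correct detections are subtracted as error. Predictions cannot vouch for themselves, but dense lymphocytes are recognizable on H&E, which leads to the following procedure.

First, locate likely omissions. Map expression-only and image-only immune estimates, weighting 50 × 50 micron image patches by their overlap with each spot, and look for unmarked regions high in both. Where just one is high, inspect the H&E and retain the labels meanwhile.

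Second, isolate the spots that raise the offset most. These candidates are the unmarked spots predicted above Q3 + 1.5 × (Q3 − Q1), where Q1 and Q3 are the lower and upper quartiles.

Third, give the grades a scale. Equally many random other spots from the slide supply the background, and outlined spots, where available, represent accepted infiltrates.

Fourth, make the judgment independent, since everything rests on this. A second pathologist grades 100 × 100 micron H&E crops as low, middle or high (1–3), knowing nothing of group, prediction or outline.

Fifth, test whether candidates exceed random spots by one-sided Wilcoxon rank-sum. Compare them with outlined spots too, without reading a nonsignificant difference as equivalence.

This recovers real infiltrates without finding them all, so it does not determine m. Keep outlined regions as positives, remove confirmed infiltrates from the background pool, and then compute the offsets and rank the tumors.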